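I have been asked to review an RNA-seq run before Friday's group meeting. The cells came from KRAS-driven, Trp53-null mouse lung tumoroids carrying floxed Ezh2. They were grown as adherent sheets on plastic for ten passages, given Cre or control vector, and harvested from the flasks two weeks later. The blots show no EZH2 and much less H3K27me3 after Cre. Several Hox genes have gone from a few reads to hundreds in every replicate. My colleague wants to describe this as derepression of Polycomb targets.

Is a Hox response what I should expect from this material? I would not expect one if the RNA came from tumoroids or freshly sorted tumor cells. In this model, null tumoroids hold on to H3K27me3 at Hox promoters, so those genes stay off while lineage genes such as Foxp2 respond. Using Hox as a positive control there would make a good deletion look like a failure.

These cells, though, were on plastic well before Cre and stayed there until harvest. They are monolayers, whatever their origin, and monolayers are where Ezh2 loss does raise Hox expression. The blots establish the knockout independently, and hundreds of reads mean that the fold changes reflect real transcription.

I will run the ordinary Cre versus control comparison, apply our usual FDR threshold, and show normalized Hox counts beside the blots. My colleague's interpretation is sound, and the Hox increase can serve as the expected positive control. The slide will say that Ezh2 deletion derepresses Hox genes in these monolayer cultures.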